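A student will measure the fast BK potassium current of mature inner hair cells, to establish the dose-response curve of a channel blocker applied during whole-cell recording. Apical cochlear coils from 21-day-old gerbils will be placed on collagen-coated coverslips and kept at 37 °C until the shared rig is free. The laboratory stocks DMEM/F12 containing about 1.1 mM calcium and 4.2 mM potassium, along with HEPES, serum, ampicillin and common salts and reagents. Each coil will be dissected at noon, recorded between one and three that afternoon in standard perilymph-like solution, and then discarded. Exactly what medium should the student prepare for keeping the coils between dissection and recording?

The coil comes out at noon and waits between one and three hours, so I only need to keep the cells healthy for that long. At 21 days the gerbil is hearing and its inner hair cells already have their fast BK current. Nothing has to develop in the dish, and the slow loss of mature properties that would worry me over days of culture has little time to occur.

While it waits, the tissue sits in 1.1 mM calcium and 4.2 mM potassium, both close to perilymph. The cells should rest normally, and that calcium is ample to preserve tip links and junctions. Raising potassium or calcium to sustain channel expression would risk loading them with calcium for no benefit. DMEM/F12 already provides glucose and amino acids. Serum has no job over three hours, and neither does ampicillin for cleanly dissected tissue discarded the same afternoon.

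What can change quickly in a small warm dish is pH. DMEM/F12 normally contains bicarbonate, so it belongs under CO2, and a modest amount of HEPES will steady it during handling and the walk to the rig. A covered dish in a humidified incubator won't evaporate appreciably.

At the rig, perfusion replaces the medium before the blocker arrives, so its components won't be there to bind the drug or compete with it. Any modest difference in current size between early and late coils largely drops out when each cell is normalised to its own baseline.

The student should prepare serum-free, antibiotic-free DMEM/F12 with its normal bicarbonate and 15 mM HEPES in total, at pH 7.4, with no added calcium or potassium. The coils stay in it at 37 °C in a humidified 5% CO2 incubator. I'm confident this will preserve the BK current until recording.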